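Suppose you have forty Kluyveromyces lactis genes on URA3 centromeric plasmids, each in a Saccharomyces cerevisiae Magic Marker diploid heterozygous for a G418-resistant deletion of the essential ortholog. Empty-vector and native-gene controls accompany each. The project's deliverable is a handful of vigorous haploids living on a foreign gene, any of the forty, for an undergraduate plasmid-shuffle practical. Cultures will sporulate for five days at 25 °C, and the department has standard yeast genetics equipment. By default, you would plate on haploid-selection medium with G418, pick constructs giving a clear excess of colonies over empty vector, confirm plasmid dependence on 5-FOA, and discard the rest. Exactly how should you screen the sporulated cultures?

We need only a handful of winners from forty, so we can afford to miss genes that complement weakly or whose promoters work poorly in S. cerevisiae. These yeasts are close enough that we expect many essential genes to substitute, and a screen favoring strong growth suits the practical.

Bulk selection needs enough spores carrying the right markers. This background sporulates modestly, and a centromeric plasmid will not reach every spore. However, one spore in eight should have the right mating type, the haploid-selection cassette and the deletion. Even if we assume only a few percent sporulation and lose half the plasmids, plating a hundred thousand cells gives us hundreds of candidates.

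We also need growth to mean that the native gene is gone. Diploids can escape selection through recombination, and disomic spores can carry both the deletion and the intact allele. The empty vector measures that background for each strain, while the native gene shows what real rescue looks like. If we pick an escaper anyway, it can lose the plasmid and grow on 5-FOA, as can a haploid living on a chromosomal suppressor. Our planned confirmation rejects both, so tetrad dissection would buy us little.

Could a colony fail on 5-FOA for the wrong reason? An integrated URA3 plasmid would do that, but integration of an uncut centromeric plasmid is far too rare to explain a clear excess of colonies. Spores surviving briefly on inherited protein will not give vigorous growth on restreaking.

None of these risks is large enough to change the screen. We plate equal amounts of each sporulated culture and its controls on haploid-selection medium with G418, made as usual with glutamate as the nitrogen source, and incubate for two to three days at 30 °C. We then streak large colonies from constructs that clearly beat empty vector, keep a handful that grow vigorously but fail on 5-FOA, and discard the rest.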